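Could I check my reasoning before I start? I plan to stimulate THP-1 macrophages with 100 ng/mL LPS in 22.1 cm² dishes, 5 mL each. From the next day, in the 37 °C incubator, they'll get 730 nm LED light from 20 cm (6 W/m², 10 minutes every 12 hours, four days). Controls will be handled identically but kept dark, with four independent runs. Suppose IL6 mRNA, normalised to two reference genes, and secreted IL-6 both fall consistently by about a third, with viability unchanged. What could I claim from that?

The main alternative to an effect of light is warming, since dark controls would not share any heat from the lamp. At 6 W/m², a 22.1 cm² dish receives about 13 mW, or 8 J in ten minutes. Warming 5 mL of medium takes about 21 J per degree, so even complete absorption with no heat loss would add only 0.4 °C. Medium and clear plastic absorb little at 730 nm, making a rough estimate of hundredths of a degree more realistic. Lowering IL-6 by a third would plausibly require a much larger, more sustained change. The LED housing also releases heat, but a modest lamp running briefly, 20 cm away in a regulated incubator, is unlikely to supply that.

Another possibility is that illuminated dishes contain fewer cells, which percentage viability could miss. That would lower secreted IL-6, but would not itself lower IL6 mRNA relative to two reference genes. A matching fall in both points to reduced expression per cell.

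The reasoning therefore holds. The result would support the claim that repeated 730 nm illumination, at 0.36 J/cm² per exposure and about 2.9 J/cm² over eight exposures, reduces IL6 mRNA and IL-6 secretion by about a third in LPS-stimulated THP-1 macrophages at the time sampled, without detectable loss of viability. Heating is an unlikely explanation. The claim would be specific to IL-6 in this model, leaving the mechanism and any broader anti-inflammatory action open.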